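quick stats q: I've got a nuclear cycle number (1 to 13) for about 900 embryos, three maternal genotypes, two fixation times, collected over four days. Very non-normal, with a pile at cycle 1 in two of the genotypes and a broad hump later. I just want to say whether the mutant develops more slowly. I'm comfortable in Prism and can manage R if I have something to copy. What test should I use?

Use ordinal logistic regression, with and without the cycle 1 pile. Those eggs may be unfertilized or arrested, and including them could make a normally paced genotype look slow, or hide a real delay if the pile is in a control.

Report the fraction at cycle 1 per genotype and day, then analyse the rest in R, with one row per embryo and your control's name substituted:

```r
library(ordinal)
d <- read.csv("embryos.csv")
d$genotype <- relevel(factor(d$genotype), ref="control")
d$time <- factor(d$time)
d$day <- factor(d$day)
d$batch <- interaction(d$genotype, d$time, d$day)
s <- subset(d, cycle > 1)
s$cycle <- ordered(s$cycle)
m <- clmm(cycle ~ genotype + time + day + (1|batch), data=s)
summary(m)
pairs(emmeans::emmeans(m, "genotype"), adjust="holm")
```

Rerun with `s <- d` and report both fits.

- A negative mutant coefficient means that its embryos are at earlier cycles. The batch term allows for embryos from one collection being alike.
- Refit with `genotype * time` to see whether the gap widens. Widening supports slower cycling, although progressive arrest can mimic it, while a constant gap suggests a late start.
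- If you prefer Prism, calculate each collection's mean cycle without the pile and run a two-way repeated measures ANOVA, matched by day, with Dunnett's comparisons. Your n is then four.

Avoid Kruskal-Wallis on all 900, which treats every embryo as independent. Check which genotypes have the pile, too: if one is a control sharing the mutant's background, it probably isn't caused by your mutation. If you have two controls, they should agree once it is removed, with the mutant lagging both. Any mutant effect on cycle 1 itself would then need outcrossing or rescue to show.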